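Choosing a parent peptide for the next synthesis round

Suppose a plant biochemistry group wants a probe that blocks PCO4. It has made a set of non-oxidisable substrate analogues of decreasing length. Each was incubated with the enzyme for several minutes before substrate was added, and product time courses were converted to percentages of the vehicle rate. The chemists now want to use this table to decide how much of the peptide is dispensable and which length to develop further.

Remeasure the series with analogue and substrate added together before choosing a parent. The existing percentages may combine inhibition with an opposing effect, since prior contact with a mimic can make PCO4 several times faster than its vehicle control. The best inhibitor could therefore appear stimulatory, and an apparently beneficial truncation might simply activate less. Synthesis guided by that table could pursue the wrong property.

Place each analogue in the substrate mix, using, for example, final concentrations of 200 µM analogue and 20 µM substrate, and start with enzyme. Run a six-minute enzyme–analogue preincubation as a separate condition, with vehicle and unrelated-peptide controls for each order. From the linear part of every curve, calculate R = analogue rate / matching vehicle rate.

Shortlist lengths whose simultaneous-addition R is below one beyond control scatter, and choose among them by dose-response in that order. Keep preincubated values in their own column, where an increase suggests priming and a decrease suggests slow inhibition. Because enhancement may persist in either order, a truncation that brings R to one has not necessarily abolished binding.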